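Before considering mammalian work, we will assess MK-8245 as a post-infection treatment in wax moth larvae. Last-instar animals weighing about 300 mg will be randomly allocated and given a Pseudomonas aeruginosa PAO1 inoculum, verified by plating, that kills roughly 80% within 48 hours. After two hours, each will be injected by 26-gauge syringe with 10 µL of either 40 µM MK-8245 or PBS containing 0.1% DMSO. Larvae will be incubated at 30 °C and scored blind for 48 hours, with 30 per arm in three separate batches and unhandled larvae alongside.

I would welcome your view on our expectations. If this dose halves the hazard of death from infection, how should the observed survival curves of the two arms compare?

Deaths caused by the treatment itself could narrow the gap, but the exposures are small. Each larva receives only about 0.01 µL of DMSO, and both arms share the vehicle and injection injury. The drug dose is 0.4 nmol, roughly 0.6 mg/kg, which is unlikely to cause appreciable mortality within two days.

Halving the hazard makes treated survival the square root of control survival at each time point. When controls reach 50%, treated larvae should be near 71%. The curves should therefore separate as deaths begin, with the treated curve staying higher and ending at about 45% survival versus 20% at 48 hours, or roughly 13 versus 6 survivors per 30 larvae.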